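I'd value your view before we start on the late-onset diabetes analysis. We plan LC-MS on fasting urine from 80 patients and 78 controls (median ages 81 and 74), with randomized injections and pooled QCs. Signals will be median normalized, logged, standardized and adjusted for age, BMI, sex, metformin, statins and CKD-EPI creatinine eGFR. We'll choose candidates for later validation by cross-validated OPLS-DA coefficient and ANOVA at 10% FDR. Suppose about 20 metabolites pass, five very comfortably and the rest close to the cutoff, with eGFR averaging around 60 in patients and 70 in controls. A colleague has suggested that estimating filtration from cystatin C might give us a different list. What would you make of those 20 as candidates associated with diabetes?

Your colleague's point rests on creatinine depending on muscle mass. If your older patients are frailer, it will flatter their filtration and leave some kidney effect unadjusted. What matters most is the error that differs between groups after accounting for age, sex and BMI, since a shared offset changes nothing.

Suppose, roughly, that cystatin C widened your 10-unit gap by another 3 to 5 units. Against a typical eGFR spread of 15 to 20, that is about a quarter of a standard deviation. For a normalized urinary metabolite correlating with filtration at 0.3, the group effect would shift by less than 0.1 standard deviation. With 158 people, your cutoff probably corresponds to roughly 0.5, and a very comfortable hit to 0.8 or more. The shift could therefore tip a marginal result either way, but explaining a strong one would take both tight dependence on filtration and a hidden gap of around 20 units, which is unlikely. Cystatin C also responds to inflammation and adiposity, so its list wouldn't automatically be truer.

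The other consideration is ordinary instability at the threshold. The standard error of each group difference is about 0.16 standard deviations, and larger once you adjust for metformin, which tracks diabetes closely. That already exceeds the likely effect of switching markers. A 10% FDR allows for roughly two false discoveries among 20 on average, and OPLS-DA on the same samples isn't independent confirmation.

I would take the 20 forward as reasonable candidates associated with diabetes under your stated adjustment, giving priority to the five strong ones. With cystatin C, I'd expect those five to stay and several borderline names to drop out or be replaced, much as they would in a fresh sample. If you have stored serum, it would make a useful sensitivity analysis, but I wouldn't delay the work for it.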